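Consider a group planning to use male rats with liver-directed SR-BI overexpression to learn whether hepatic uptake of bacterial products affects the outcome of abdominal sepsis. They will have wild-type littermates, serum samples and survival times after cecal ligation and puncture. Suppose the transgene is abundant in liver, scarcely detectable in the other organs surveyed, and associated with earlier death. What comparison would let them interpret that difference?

Plan steroid and vehicle arms for both genotypes, and measure rescue within each genotype. The reasoning follows from what contributes to a survival curve.

First, survival depends on hormonal support as well as immune defense. In male mice of one line, liver-directed SR-BI overexpression leaves the resting adrenal cortex almost without lipid and blunts corticosterone output in early, antibiotic-treated sepsis. Those glands barely express the transgene, so a tissue expression survey cannot clear them. The liver probably diverts the HDL cholesterol they need.

Second, that effect is known in mice, so the rats need their own check. Measure serum corticosterone 24 hours into sepsis against wild-type males sampled at the same time of day. A clearly lower value flags a possible adrenal confound. Comparing with baseline is inadequate, because an impaired gland can still raise its output.

Third, write the surviving fractions on vehicle as Wv for wild-type and Tv for transgenic animals, and those on steroids as Ws and Ts. The gap is Wv − Tv without treatment and Ws − Ts with it. Subtraction gives:

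Narrowing of the gap = (Ts − Tv) + (Wv − Ws).

The first term is benefit to transgenics, and the second is harm to controls. The gap can therefore vanish with no rescue at all. Such harm does occur: the hydrocortisone dose that rescues adrenal-specific SR-BI knockout mice reduces sepsis survival in their control littermates. Separating the terms requires all four arms.

Finally, choose the treatment. The working regimen in overexpressing mice is 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate, injected subcutaneously in 20 mL/kg saline containing 3% dimethyl sulfoxide immediately after surgery, then half doses daily for four days. In rats, this is only a starting point to try. Begin with a small four-arm pilot, calculate both terms, and count only Ts − Tv as rescue.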